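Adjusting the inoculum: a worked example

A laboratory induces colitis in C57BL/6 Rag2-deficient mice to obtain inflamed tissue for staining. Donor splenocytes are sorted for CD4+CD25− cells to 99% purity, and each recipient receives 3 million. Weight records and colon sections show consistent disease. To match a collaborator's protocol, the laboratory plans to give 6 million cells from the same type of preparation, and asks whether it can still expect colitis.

Colitis should still be expected. Raising the dose can prevent disease when the inoculum is a mixture such as CD25-depleted whole splenocytes. There, about 6 million conventional CD4 cells combine with millions of B cells and a few CD25−Foxp3+ cells to rebuild regulation. This laboratory transfers sorted CD4 cells, and its recipients make no mature B cells. A required component is missing, and purified CD4 cells remain colitogenic at 6–10 million. The change can proceed in the ordinary way.

1. Check purity and viability after sorting, as for any transfer. Calculate the delivered dose as total viable cells multiplied by the CD4+CD25− fraction. At 99% purity, about 6.1 million viable cells supply the intended 6 million.

2. Allow twice as many donors per recipient, with a margin for sorting losses. Wash the cells, resuspend them in sterile buffered saline and keep them cold until injection.

3. Inject recipients matched for age and sex by the established route. In the first run, include a group at 3 million and a saline group, distributing treatments across cages.

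4. Record starting weights, then follow weight, stool consistency and general condition. Increase observation to daily once signs appear, and apply the approved humane endpoints.

5. Collect colons at the laboratory's usual fixed time, or earlier if welfare requires it. Have the sections scored blind, because weight alone is an unreliable guide to inflammation.

6. Compare onset and scores between the doses, and set the harvest date for later cohorts accordingly. Timing varies with the facility's microbiota, and twice the cells need not mean twice the speed.

No additional depletion or Foxp3 reporter sort is needed. Once the first run confirms suitable tissue, the laboratory can adopt 6 million as its standard dose.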